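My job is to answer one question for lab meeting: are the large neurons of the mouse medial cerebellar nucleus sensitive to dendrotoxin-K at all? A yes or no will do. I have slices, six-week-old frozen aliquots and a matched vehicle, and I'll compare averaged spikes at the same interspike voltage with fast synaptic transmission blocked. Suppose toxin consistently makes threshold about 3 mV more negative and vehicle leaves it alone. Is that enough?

The six weeks make me pause. In mouse cerebellar slices, frozen dendrotoxin seems to lose potency over weeks even when it is made up correctly, and about four weeks is the rule of thumb for using it. Average threshold shifts in these nuclei are only about 1.5 to 4 mV, depending on cell class, so a diminished response could disappear into the scatter. If I were looking at a null, I would need a positive control or a repeat with new toxin before believing it.

But which way would the error run? Weakening shrinks an effect. It cannot create a shift that appears with toxin and is absent with vehicle. The vehicle recordings cover the solution change and the passage of time, and matching interspike voltage takes care of that influence on spike shape.

I won't present the shift as the full Kv1 contribution, since block could be partial, but nobody is asking for that number. This question needs no comparison with fresh stock. Given that result, I'll show toxin beside vehicle and say that the cells are sensitive.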